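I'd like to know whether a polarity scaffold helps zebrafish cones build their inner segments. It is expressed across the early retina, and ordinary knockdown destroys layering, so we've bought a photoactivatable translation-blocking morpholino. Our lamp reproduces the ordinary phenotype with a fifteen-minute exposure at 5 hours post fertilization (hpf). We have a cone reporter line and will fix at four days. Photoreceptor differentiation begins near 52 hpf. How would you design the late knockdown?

Most people would first question the lamp, but your early exposure shows that it can release an effective dose.

The harder matter is that you can choose when synthesis ends, but not when function ends. Any component already in service keeps working until it is degraded or diluted, so the real intervention comes some time after the trigger. Your cones descend from cells that contain the scaffold, and probably inherit enough to get started. Irradiating just before 52 hpf would therefore favour normal inner segments, and you would credit the scaffold with a role in layering alone.

Allow almost a day. For photoreceptor polarity proteins, subtract about 22 hours from the onset of differentiation and irradiate at 30 hpf. Ten hours of lead gives little or nothing. These are working figures from only a few genes, so bracket them with groups at 24, 30, 36 and 42 hpf, and select the latest that has a strong phenotype and orderly layers. Although layering is unfinished at 30 hpf, it is largely spared, probably by the same leftover protein.

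Carry injected, unirradiated siblings through to fixation in case the cage leaks. Report cone counts beside your length measurements, because knockdown can also reduce the number of cells that differentiate. If the inner segments look normal even after uncaging at 30 hpf, stain for the scaffold at 52 hpf, and move earlier if it is still there.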